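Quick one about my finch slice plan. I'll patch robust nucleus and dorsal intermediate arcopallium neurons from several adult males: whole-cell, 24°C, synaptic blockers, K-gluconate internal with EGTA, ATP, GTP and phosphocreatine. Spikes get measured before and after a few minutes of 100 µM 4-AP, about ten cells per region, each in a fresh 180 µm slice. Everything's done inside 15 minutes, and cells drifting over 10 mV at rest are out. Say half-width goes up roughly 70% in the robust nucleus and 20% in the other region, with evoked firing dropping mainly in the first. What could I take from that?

Since the drug always comes second, I'd ask whether rundown could produce that pattern. It would have to broaden spikes by tens of percent within minutes, and do so far more in one region under identical conditions. With recordings under 15 minutes at 24°C, an energy-supplemented internal and drifting cells excluded, that's unlikely. A little shared drift might contribute to the 20%, but it wouldn't explain the gap between 20% and 70%. Fresh slices also remove drug carryover.

The firing change fits too, because slower repolarisation leaves sodium channels less time to recover between spikes. Compare the per-cell fold changes directly between regions, accounting for which bird each cell came from.

Provided that contrast holds across birds, you can conclude that robust nucleus neurons depend more on a potassium current sensitive to low-dose 4-AP for their rapid repolarisation and sustained firing than dorsal intermediate arcopallium neurons do. That is consistent with a larger Kv3 contribution, although 4-AP alone doesn't identify the channel subtype.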